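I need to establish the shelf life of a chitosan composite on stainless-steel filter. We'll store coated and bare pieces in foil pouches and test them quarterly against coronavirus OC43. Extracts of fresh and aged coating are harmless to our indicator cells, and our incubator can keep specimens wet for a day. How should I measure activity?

Most people would worry about leachate damaging the cells, but your harmless extracts answer that. I'd look at the likely reference, a material whose inertness is only assumed. An active reference shrinks whatever is measured against it. Leukaemia researchers find that a supposedly inactive control compound, for reasons unknown, outkills the real inhibitor in some lines. If your bare pieces act similarly, a working coating could appear expired from the outset.

Stainless filter alone can take four to five logs off recoverable OC43 in 24 wet hours, so a negligible difference from it is no proof of inactivity. Each quarter, include a time-zero recovery and three sterile plastic dishes matched for inoculum, cover, duration and recovery, to distinguish natural decay from losses on metal.

Also dry 75 µL on 2.5 cm squares and plastic, for roughly three hours in a safety cabinet. Steel can be inactive over that exposure. Verify that it matches plastic each time, then follow the bare-minus-coated difference through storage.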